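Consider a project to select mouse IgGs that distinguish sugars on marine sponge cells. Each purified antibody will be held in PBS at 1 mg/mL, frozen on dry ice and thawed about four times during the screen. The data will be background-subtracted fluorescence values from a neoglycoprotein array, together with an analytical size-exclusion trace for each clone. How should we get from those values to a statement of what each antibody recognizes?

Start with what reaches the slide, which is an antibody with a handling history. For a given spot at a fixed antibody concentration, write the signal after n freeze–thaw cycles as S(n) = U + F(n). Here U is the unfrozen signal, and F(n) is the change that freezing introduces.

Reading brightness as specificity assumes that F is zero. For IgG in plain PBS, it can be positive and grow with n. It also falls on particular spots, including dinitrophenylated bovine serum albumin (DNP-BSA) and the α2-8, α2-4-linked Kdo trisaccharide, so it looks selective and survives background subtraction. Replicate spots share the same sample, so averaging cannot remove it. Size-exclusion traces can remain normal, so they cannot bound it. The method follows from these facts.

First, make U trustworthy. Acid exposure can add false signals of its own. Neutralize acid eluates promptly, purify by preparative size-exclusion chromatography, measure concentration and reserve an unfrozen portion.

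Second, and most importantly, make F small. Before any freezing, add trehalose to 0.2 M or BSA to 1%. One volume of 1 M trehalose plus four of antibody gives 1/5 = 0.2 M and leaves 80% of the antibody concentration. One volume of 10% BSA plus nine leaves 90%. Correct for this dilution, and choose trehalose if absorbance, chromatography or labeling will follow. Single-use aliquots at −80 °C hold n at one.

Third, measure F(n) = S(n) − U on the array itself. Run unfrozen, plain-frozen and stabilized portions of the antibody and a protein-specific control at equal concentrations, using the number of cycles that real samples will undergo.

Finally, act on the differences. If F exceeds replicate scatter only without stabilizer, use stabilizer and flag those spots. If it persists, switch stabilizers or avoid freezing. If U already contains suspect binding, repurify and retest. If everything is clean, plain freezing is acceptable for that clone. Assign sponge sugar specificities from the preparations that pass.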